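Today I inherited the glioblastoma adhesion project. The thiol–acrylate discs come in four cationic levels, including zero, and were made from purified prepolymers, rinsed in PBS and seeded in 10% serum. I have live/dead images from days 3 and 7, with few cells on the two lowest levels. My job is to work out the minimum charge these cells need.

They may need none. Rinsed gels can suppress colonization, probably through leachable residues, and high charge masks this. Purifying the prepolymers does not rule it out. I will recast all four formulations, dialyze half the cured discs against water for several days with daily changes, and seed them beside rinsed discs, controlling separately for ethanol disinfection. Then I will compare cationic-to-neutral live density ratios. If the neutral gels catch up, the apparent threshold came from processing. The supporting evidence is limited, so I will let this comparison decide.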